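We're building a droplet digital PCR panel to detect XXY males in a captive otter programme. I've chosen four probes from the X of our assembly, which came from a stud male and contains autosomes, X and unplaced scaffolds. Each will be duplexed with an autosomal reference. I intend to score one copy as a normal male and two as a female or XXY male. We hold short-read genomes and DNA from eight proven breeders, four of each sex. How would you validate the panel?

Your assembly came from a male yet lists no Y. Some of his Y may have been built into the X, and a probe there would count zero in females and one in both XY and XXY males. It would miss the animals you want, however precise the droplet counts.

Screen the probe sites with the breeders' genomes first. Express each otter's local depth relative to its autosomes, counting uncovered bases as zero, and take the female-to-male ratio in windows spanning each site. The figure for the entire X can look normal despite a large misplaced block.

Keep sites near 2. Replace those near 1, which behave as pseudoautosomal or autosomal. Regard those below about 0.3 as Y candidates, and verify them by endpoint PCR for a male-only band. Replace in-between sites too, because Y sequence does not always fall under the threshold.

Finally, run the retained probes on all eight breeders, calculating copies as 2 × target concentration / reference concentration. Accept a probe only if every female gives about two and every male about one.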